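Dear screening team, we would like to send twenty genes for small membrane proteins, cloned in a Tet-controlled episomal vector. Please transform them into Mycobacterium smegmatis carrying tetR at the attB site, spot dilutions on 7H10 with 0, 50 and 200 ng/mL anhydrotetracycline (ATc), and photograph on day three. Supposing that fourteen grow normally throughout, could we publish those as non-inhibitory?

Dear colleagues, that claim assumes that your strongest condition is strong enough for every candidate. Where an effect appears only past a threshold, moderate activity and no activity can give identical readings. Worm geneticists meet this when a true suppressor mutation barely rescues embryos at the screening temperature, yet clearly does so when it is slightly cooler.

For you, the threshold is the amount of each protein needed to stop growth, and some of the fourteen might never reach it. Your list would then undercount inhibitors. The 200 ng/mL plate does not close the gap, because cells containing TetR can remain partly repressed despite generous ATc. Lowering repressor expression is no guarantee either.

We suggest also electroporating equal amounts of all twenty plasmids into one batch of TetR-free cells, with empty-vector, known-inhibitor and no-DNA controls. Normal yields in your uninduced strain would vouch for the DNA. A construct that repeatedly gives less than about 0.01 of the empty vector's colonies per microgram is inhibitory, whatever its spots show, and we would expect 0.001 or less. For genes that pass both tests and grow normally without TetR, sequence the promoter and insert from those transformants, then write "non-inhibitory at the expression achieved".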